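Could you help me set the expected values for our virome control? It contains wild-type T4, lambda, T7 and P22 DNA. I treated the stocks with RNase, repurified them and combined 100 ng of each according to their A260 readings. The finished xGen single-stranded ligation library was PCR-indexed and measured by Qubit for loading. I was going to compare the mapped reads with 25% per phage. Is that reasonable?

Yes, use 25% for each phage.

That baseline would need changing if the individual stocks had been portioned out by Qubit. The dye seems to register only about a third of T4's sugar-bearing, hydroxymethylated DNA, so such pools contain extra T4, which then shows up in ligation libraries. You set the proportions by absorbance on clean stocks, so that error never entered your mixture. Measuring the finished library by Qubit affects only how much you load. Multiplying the T4 input by three would give you a false expectation.

I would proceed as you intended:

1. Map the reads to all four references together, handling any sequence shared by lambda and P22 consistently.
2. Divide each phage's count by the total mapped count.
3. Divide each resulting fraction by 0.25 to express relative recovery. Genome length matters only if you also want copy shares.
4. Confirm any substantial departure with an independently prepared pool.

T4 may come out somewhat low because its modification could still carry a library penalty. The evidence for that is slim, and absorbance is imperfect too. A matching pool made with less modified T4 would let you check.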